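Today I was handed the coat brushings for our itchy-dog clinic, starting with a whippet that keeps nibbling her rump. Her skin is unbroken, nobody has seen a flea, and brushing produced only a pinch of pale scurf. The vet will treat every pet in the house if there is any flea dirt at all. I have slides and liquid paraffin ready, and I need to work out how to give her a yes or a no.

Flea dirt is mostly dried blood, so a speck easily overlooked in oil can spread into an obvious halo in water. With so little here, I can't trust the microscope alone, which may miss nearly half of detectable positive dogs. I'll halve the debris while it is dry. One half goes on white blotting paper with three drops of water, dries for ten minutes and gets tapped clean. The other goes under the microscope in paraffin. One reddish halo or one dark red, comma-shaped or round particle means yes.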